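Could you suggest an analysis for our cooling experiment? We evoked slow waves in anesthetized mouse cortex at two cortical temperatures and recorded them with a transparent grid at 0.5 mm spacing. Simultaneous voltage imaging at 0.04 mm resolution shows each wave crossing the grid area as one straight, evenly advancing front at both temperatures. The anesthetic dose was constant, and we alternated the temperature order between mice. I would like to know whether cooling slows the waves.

Fit a plane to each wave's electrode arrival times and compare the resulting speeds within each mouse. With T = ax + by + c, the speed is 1/√(a² + b²).

A grid comparison can mislead when fronts bend or fragment between contacts. Differently directed gradients then average out, making waves seem straighter and faster, sometimes unevenly enough to swap the order of two conditions. Good fits on the grid would not rule that out, and you would need to downsample finer recordings progressively. Your imaging, however, already shows straight, even fronts for these same waves at both temperatures. There are no competing directions to cancel, so the ordinary fit is appropriate.

To get the arrival times, take stable segments, threshold each channel's log multi-unit activity using its amplitude distribution, and group the upward transitions by wave. Inspect some traces at each temperature to confirm that onsets are marked properly. Then take each mouse's median speed at each temperature, and report the paired difference with a confidence interval, treating mice as the replicates.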